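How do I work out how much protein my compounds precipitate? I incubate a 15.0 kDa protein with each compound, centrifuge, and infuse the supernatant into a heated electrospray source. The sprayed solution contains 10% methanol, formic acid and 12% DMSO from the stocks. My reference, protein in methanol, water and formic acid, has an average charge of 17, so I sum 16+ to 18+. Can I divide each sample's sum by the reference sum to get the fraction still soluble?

Best answer: That ratio could report precipitation where there is none. At roughly 5–15%, DMSO can lower the charge of even an acid-unfolded protein, by two or three charges near the top of that range. Signal then leaves your chosen peaks although the protein is still dissolved.

First make a compound-free reference with 12% DMSO, process it like the samples, and record its whole envelope at your final source settings. Expect an average near 17 × 0.85–0.9, or about 15. Calculate the actual value as Σ(zI)/ΣI, where I is the intensity at charge z.

Pick the three adjacent states with the largest sum. They should include the tallest peak, and moving one charge either way should not improve the sum. Convert with m/z = M/z + 1.007. If 14+ to 16+ wins, extract near 1072.4, 1001.0 and 938.5.

Now divide each sample's sum by the matched reference sum, provided the response is linear and the compounds do not suppress it.

Reports of this shift are mixed, so compare your two references to see whether it happens on your instrument, flushing well between them.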